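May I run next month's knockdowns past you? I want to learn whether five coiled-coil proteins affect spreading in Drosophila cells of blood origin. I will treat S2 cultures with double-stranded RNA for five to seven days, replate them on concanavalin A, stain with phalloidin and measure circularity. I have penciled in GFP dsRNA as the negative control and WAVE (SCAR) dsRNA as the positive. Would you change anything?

Your plan is sound as written. WAVE fails as a shape control in larval lamellocytes, which look normal when it is depleted. Work on those cells uses Tep4-Gal4 to drive frl, Rac2 or Cdc42 RNAi instead. Your cells are S2 cultures, which take up dsRNA without any driver and, like plasmatocytes, need WAVE and Arp2/3 to form a lamellipodium. On concanavalin A, WAVE depletion changes them from smooth discs into spiky cells.

Prepare two non-overlapping dsRNAs for each candidate, and treat the cultures in parallel with your GFP and WAVE wells. At the end of the treatment, resuspend the cells and seed them sparsely on coverslips coated with 0.5 mg/ml concanavalin A. Allow an hour for spreading, fix in 4% paraformaldehyde for 15 minutes, permeabilize and stain. Trace isolated cells and calculate 4π × area/perimeter² in three independent experiments.

Keep WAVE as your positive control, expect it to score well below GFP, and pursue the candidates whose two dsRNAs both alter circularity.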